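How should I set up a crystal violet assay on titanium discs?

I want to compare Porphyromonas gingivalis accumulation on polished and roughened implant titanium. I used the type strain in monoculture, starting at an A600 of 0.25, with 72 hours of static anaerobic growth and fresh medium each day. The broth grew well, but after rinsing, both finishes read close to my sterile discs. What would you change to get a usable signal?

Try seeding at 0.01. Raising the density is a natural response to weak staining, but on plastic coverslips this strain can form less biofilm as the inoculum rises, sometimes failing entirely. Your healthy broth suggests that attachment is what went wrong. The density effect is unquantified, comes from a single lab and may differ on titanium, so check it on both finishes.

Wash a 48-hour culture once in PBS and resuspend it in brain heart infusion with hemin and menadione, pre-reduced for at least 48 hours. Prepare A600 values of 0.003, 0.01, 0.03, 0.1 and 0.3. For each, multiply the target by the final volume and divide by the stock reading to get the stock volume. Grow anaerobically for 72 hours, changing roughly three-quarters of the liquid daily, then give one gentle PBS rinse and stain.

Do this with three independent cultures, subtracting a medium-only disc of the matching finish. Choose a density by retained stain, and use that same density for both finishes in your main experiment.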